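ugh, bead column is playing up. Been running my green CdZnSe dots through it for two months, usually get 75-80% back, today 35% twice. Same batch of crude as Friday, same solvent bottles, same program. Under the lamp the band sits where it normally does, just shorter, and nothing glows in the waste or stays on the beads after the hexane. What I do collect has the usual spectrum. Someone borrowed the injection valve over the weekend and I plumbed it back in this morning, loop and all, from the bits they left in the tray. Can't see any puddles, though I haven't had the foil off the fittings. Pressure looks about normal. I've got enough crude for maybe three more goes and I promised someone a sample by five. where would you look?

I'd look at the injection loop first. A shorter band in the usual place, with nothing in the column waste or on the beads, suggests less sample is going in. Getting 35% twice fits a loop about half your usual size, picked up from the tray. Check its label, length and bore, and put the lamp on the valve's overflow, where the excess would go.

Next, compare the ports with the valve diagram, since swapped lines can leave the loop partly filled or partly swept. Then take off the foil and check the fittings with the lamp and a tissue. Hexane evaporates without leaving puddles, but the dots stay behind. Reseat anything that glows.

Test with solvent before spending more crude. Fill the loop, push its contents into a tared, capped vial with air, and weigh it to get the volume. If it's small, refit the right loop, or load twice before eluting if your program allows.

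If it isn't sorted by about three, bypass the valve and load your usual volume directly by syringe. And keep today's two collections: pooled, they're nearly one normal run, which may already be your five o'clock sample.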